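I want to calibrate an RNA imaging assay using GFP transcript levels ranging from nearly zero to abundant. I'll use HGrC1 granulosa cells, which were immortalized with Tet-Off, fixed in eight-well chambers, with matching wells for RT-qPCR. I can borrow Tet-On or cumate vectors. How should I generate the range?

Your lowest standard depends on the host doing nothing by itself. Familiar stocks have activities of their own, which get counted as part of the assay. Proteins produced in E. coli, for instance, can be phosphorylated already, probably by the bacterium, and so make false blanks for kinase tests.

With Tet-On, your blank would be full of real transcripts. You might dismiss those spots as nonspecific probe binding, and you'd lose the bottom of the curve.

The reason is that immortalization left HGrC1 expressing tTA, which fires Tet promoters without doxycycline even if the vector supplies rtTA3. A doxycycline series would probably be nearly flat. Titrate cumate instead, and use vector-free cells as your zero. Check by RT-qPCR that expression without inducer is a small fraction of the maximum.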